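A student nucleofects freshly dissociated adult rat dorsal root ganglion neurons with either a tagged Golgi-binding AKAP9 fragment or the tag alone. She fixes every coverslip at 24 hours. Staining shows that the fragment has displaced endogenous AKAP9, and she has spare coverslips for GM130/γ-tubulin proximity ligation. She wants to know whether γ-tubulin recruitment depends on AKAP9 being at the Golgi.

**1. What would hastily rejecting the fragment get wrong?**
It would discard a suitable tool for CRISPR knockout, which may not have depleted AKAP9 this early.

**2. When does the fragment mislead?**
It reduces viability during multi-day recordings, so dying neurons resemble neurons unable to start axons. Those experiments need marked knockout.

**3. How should she proceed?**
Her cells were fixed at 24 hours, within the fragment's useful window. She should run the ligation as planned and compare puncta per transfected neuron with the time-matched tag controls, animal by animal.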